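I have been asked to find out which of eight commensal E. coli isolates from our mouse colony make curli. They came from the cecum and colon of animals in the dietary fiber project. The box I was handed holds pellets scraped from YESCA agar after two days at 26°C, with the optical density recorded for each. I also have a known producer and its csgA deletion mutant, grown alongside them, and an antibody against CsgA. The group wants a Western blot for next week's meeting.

Curli survives boiling in SDS, so I need formic acid to release CsgA. The question is how much treatment to schedule.

In intestinal tissue, a single treatment can leave the fibers stuck in the gel well, making a positive animal look negative. For that material I would plan three rounds of 90% formic acid, freezing and lyophilization. These isolates came from the gut, but the pellets were grown on agar and contain no tissue. One treatment usually suffices for cultured cells, so I will use our ordinary preparation.

I will match the pellets by optical density, disperse each in 90% formic acid in the hood, and dry them once in acid-compatible equipment. Then I will take up the residues in SDS sample buffer, run the gel and probe for CsgA at about 15–17 kDa. Leaving the wells attached for transfer costs me nothing.

If the producer gives a band and the mutant does not, I will report isolates with empty lanes as making no detectable curli under these growth conditions.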